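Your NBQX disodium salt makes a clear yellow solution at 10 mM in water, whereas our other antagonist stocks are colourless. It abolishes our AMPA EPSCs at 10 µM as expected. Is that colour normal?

Yes, that colour is normal. NBQX is a nitroaromatic compound that absorbs blue light, so its solutions are yellow, deepening towards orange or brown at higher concentrations. Antagonists such as D-AP5 do not absorb visible light, which is why they look colourless. A clear stock that abolishes AMPA EPSCs at 10 µM is behaving as it should, so carry on using it.

To keep it in good condition:

- Store small, tightly capped aliquots at −20 °C, protected from light, and avoid repeated freezing and thawing.
- Thaw each aliquot fully, mix it, and check for crystals before diluting.
- Make working solution on the day, using 100 µL of stock per 100 mL of ACSF for 10 µM.

Replace the stock if it develops persistent cloudiness, changes colour markedly during storage, or starts giving an incomplete block.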